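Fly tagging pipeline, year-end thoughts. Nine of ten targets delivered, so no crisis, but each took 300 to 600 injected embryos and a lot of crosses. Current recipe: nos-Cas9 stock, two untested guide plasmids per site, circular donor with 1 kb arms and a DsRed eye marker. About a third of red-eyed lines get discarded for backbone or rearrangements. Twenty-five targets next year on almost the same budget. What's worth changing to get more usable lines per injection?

I'd put the effort into validating guides first, since poor cutting is the likeliest avoidable reason for needing 600 embryos, then add a backbone marker to cut the wasted crosses. Nine out of ten is good, so keep the rest of the pipeline.

- Sequence each target in the actual nos-Cas9 stock, because one polymorphism can disable a guide. Take the arms from the same DNA.
- Test two or three guides per site. Inject about 50 embryos each, pool them after a day and sequence the amplicon. Rank them against a guide that has worked well for you, as whole embryos give only a rough measure of germline cutting.
- Use the best single guide, ideally cutting within 10 to 20 bp of the insertion, and make sure the edited allele loses its site. Two cuts invite deletions and rearrangements.
- Put mini-white in the donor backbone if your stocks are white mutant, or use eye GFP. You can then reject most whole-plasmid integrations under the microscope. Your discard rate is unsurprising, but those flies needn't cost you a cross.
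- Use clean midiprep DNA, starting at about 100 ng/µl guide plasmid and 500 ng/µl donor, and reduce it if survival is poor.
- Inject about 200 embryos at first, repeating only for failures. Keep two or three independent founders per target, since siblings often share one event, and sequence across the insert from outside both arms before expanding.

The alternative worth piloting is the Kanca and Bellen design, in which a synthesised donor with 200 bp arms is linearised in vivo and carries its own guides. It saves most of the cloning, though you must check orientation and junctions. Try it on five early targets and switch if the cost per verified line is lower.

If you pay per injection, guide testing may cost as much as it saves. In that case, choose guides by prediction score and reserve testing for failures, starting with this year's missing target.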